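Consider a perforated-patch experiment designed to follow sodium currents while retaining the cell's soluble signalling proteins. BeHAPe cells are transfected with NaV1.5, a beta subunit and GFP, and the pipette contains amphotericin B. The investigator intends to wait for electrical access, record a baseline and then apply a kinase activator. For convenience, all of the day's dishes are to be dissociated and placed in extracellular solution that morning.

The important detail is the host line. BeHAPe cells bleb after exposure to fresh medium or pipetting shear, and perforated recording needs the same gigaohm seal that blebs obstruct. Routine morning dissociation may therefore yield nothing.

Preparation starts over a week earlier. Cells are grown to confluence in IMDM with 10% serum and maintained another week. Their conditioned medium is filtered at 0.22 µm and stored at 4°C.

One day after transfection, lift the cells with Versene, then wash and resuspend in this medium. Disperse them promptly through 10 µm nylon mesh, barely pipetting. Plate sparsely in the same medium on separate plastic dishes for recording 12–16 hours later.

Transfer each dish to extracellular solution only when it is needed. Good morphology lasts about 30 minutes, which must cover sealing, perforation, baseline and treatment. Slow perforation may leave too little time.

These measures reduce blebbing without abolishing it, and derive from one laboratory's unquantified whole-cell experience. A preliminary session should establish whether cells seal and perforate quickly enough.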